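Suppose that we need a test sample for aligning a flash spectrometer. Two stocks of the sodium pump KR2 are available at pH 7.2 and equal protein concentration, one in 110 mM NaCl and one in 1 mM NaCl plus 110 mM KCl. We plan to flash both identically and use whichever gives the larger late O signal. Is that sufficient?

Unequal loading would be the first worry, but the concentrations match. The design also resembles one in which an active stand-in narrows a comparison. High-dose D-serine, for example, inexplicably prolongs yeast survival and so understates the benefit of L-serine when used as its control.

Potassium can likewise be weakly pumped by KR2, probably adding some O. Findings are mixed, so assigning that signal to an ion would require a check against potassium-free buffer with equal sodium. Even absent O would not establish proton pumping.

Those errors arise only when amplitude is interpreted as evidence about ions or transport. We want the larger signal, whatever its source, and any potassium contribution legitimately counts. Run the comparison as planned and align with the stronger sample, which should be the NaCl stock.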